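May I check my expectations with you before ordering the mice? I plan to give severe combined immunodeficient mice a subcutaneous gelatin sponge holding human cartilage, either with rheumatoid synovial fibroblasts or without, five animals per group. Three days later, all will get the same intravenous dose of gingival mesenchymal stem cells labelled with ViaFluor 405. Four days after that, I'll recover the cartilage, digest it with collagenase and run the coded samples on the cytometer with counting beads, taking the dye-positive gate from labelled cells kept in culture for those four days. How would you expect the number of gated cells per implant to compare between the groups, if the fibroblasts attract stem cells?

Let's follow the label first. ViaFluor 405 binds covalently to cellular proteins and is diluted by division. Our cultured reference has had the same four days to fade, and will probably divide at least as much as cells in the mouse. Provided we use it to set a lower boundary and accept brighter cells, we should keep the arrivals. Collagenase can strip surface markers, but it cannot reach an intracellular label in intact cells, and the beads correct for the volume sampled, although not for digestion losses.

Next we have everything else the digestion releases. Fibroblasts, macrophages, chondrocytes and fragments of matrix or gelatin can all autofluoresce under violet excitation, and one group contains extra cells by design. To mimic homing, they would have to reach the brightness of labelled cells. These dyes normally start orders of magnitude above background, and a few divisions should leave clear separation. With scatter, singlet and viability gating, I would expect a small background. An implant digest containing fibroblasts but no labelled cells would confirm that, which is useful when the true events are rare.

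Finally we have the injection and the sponge. Many intravenous stem cells lodge in the lungs, and a sponge only three to seven days old has a young blood supply, so few will arrive. The wound and gelatin will also recruit some cells themselves. Both groups share those effects, which limit the yield and set a baseline without reversing the comparison. We should keep the tissue adhering to the cartilage consistently and acquire the whole digest.

If the fibroblasts attract stem cells, we should see more gated cells per implant with fibroblasts than without. The counts will be a tiny fraction of the injected dose, the controls need not be zero, and the fold difference cannot be predicted from the design.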